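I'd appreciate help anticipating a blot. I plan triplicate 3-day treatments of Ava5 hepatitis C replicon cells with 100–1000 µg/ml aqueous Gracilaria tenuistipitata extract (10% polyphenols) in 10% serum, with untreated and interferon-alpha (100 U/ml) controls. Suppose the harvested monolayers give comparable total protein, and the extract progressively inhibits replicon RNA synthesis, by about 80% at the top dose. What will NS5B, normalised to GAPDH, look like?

Expect the NS5B band, at roughly 65–68 kDa, to fade progressively with dose while GAPDH stays about even. At 1000 µg/ml, a rough estimate for the normalised signal is 20–35% of untreated. Interferon-alpha should also give a much weaker band.

NS5B is cut from the polyprotein translated from replicon RNA. As RNA synthesis falls, existing templates decay without being fully replaced, and less NS5B is made. Both the RNA and the protein turn over on a scale of hours to about a day, so three days allows most of the starting pool to disappear. Protein may lag somewhat behind the inhibition of synthesis, which is why the top dose could leave a little more than 20%. GAPDH comes from host mRNA and does not depend on the replicon.

With as much as 1 mg/ml of crude extract, it is reasonable to wonder whether dying or arrested cells could produce the same decline, since replicon levels depend on host growth. But substantial killing or growth arrest over three days would leave clearly less protein in the harvested monolayers, and your yields are comparable. Normalising to GAPDH also corrects for modest differences in the material loaded. Cell loss or slowed growth therefore would not account for a fall of this size.

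The blot should show a dose-dependent loss of NS5B that follows the inhibition of replication, with a faint band remaining at the top dose.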